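A hurried reader, seeing tumour spheroids stain less with the stress-associated dye LysoTracker Deep Red after treatment, might decide that the drug relieves stress. In fact, total fluorescence mostly follows how much living tissue remains, and treated spheroids have less.

Cages that infer sleep from a mouse's stillness and breathing can mislead too. They overrate some sedatives, probably because a motionless, wakeful animal passes for a sleeping one. Each number has an overlooked second ingredient.

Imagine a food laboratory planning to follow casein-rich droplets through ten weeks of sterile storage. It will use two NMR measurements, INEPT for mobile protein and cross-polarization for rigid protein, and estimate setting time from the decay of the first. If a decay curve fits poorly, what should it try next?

The fit assumes that signal changes only with quantity. When another property also contributes, samples rich in it score deceptively high. For spheroids that is size, for mice stillness, and for INEPT molecular speed. Old droplets could therefore seem to be melting.

Some protein droplets develop solid within hours, yet their INEPT signal grows and sharpens over weeks, even after cross-polarization flattens. The protein still in liquid form probably tumbles faster. Evidence across laboratories is mixed, so casein needs its own test.

The next run should record both signals from the first hours until well beyond that flattening, with an independent curve for each and no forced decay. Relaxation measurements should show whether faster motion accounts for any rise. Gels of the surrounding liquid and a look under the microscope should reveal whether protein is instead breaking down or droplets dissolving.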